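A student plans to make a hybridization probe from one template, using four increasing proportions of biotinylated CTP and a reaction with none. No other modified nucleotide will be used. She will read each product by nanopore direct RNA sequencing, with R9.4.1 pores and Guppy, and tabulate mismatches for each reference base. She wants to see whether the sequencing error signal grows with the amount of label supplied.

Question 1. When would a table like hers lead someone astray?

Answer. It misleads when used to decide which base is modified. In this system, biotinylated cytidine and pseudouridine each produce their largest pooled increase at U. Identifying the base calls for normalizing every site to unmodified RNA, ranking the sites, and comparing base counts at the top and bottom. That approach is itself unreliable for 2′-O-methylation and unproven beyond one heavily modified synthetic template.

Question 2. Does that difficulty affect her experiment?

Answer. It does not. She chose biotinylated CTP, so she already knows the label is on C, and she wants only a trend on one transcript. Pooled mismatches rise with the dose of this label, whichever base they land on.

Question 3. How should she analyze the reads?

Answer. For each reaction and reference base, she should divide total mismatches by total matches plus mismatches. She can expect the clearest response at U, which gives her no reason to suspect the reagent. She should keep her table and graph the pooled rates against the proportion of biotinylated CTP.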